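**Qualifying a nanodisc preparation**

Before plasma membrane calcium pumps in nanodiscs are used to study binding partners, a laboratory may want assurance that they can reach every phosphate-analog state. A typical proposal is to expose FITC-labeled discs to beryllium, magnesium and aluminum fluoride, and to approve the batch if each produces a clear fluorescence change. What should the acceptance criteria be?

A clear change is too weak a criterion for aluminum fluoride. FITC-labeled gastric H⁺,K⁺-ATPase dims markedly in 1 mM AlCl₃ and 4 mM NaF, presumably through interference, while its responses to the other analogs are under a tenth of the signal. Should calcium pump discs respond likewise, a batch could be credited with a state it never reached.

Two further criteria are therefore needed. First, when the working mixture is added at equal pH to intact labeled discs, denatured labeled discs and unconjugated dye, only the intact discs should respond. Second, their response must appear over the same concentrations and on the same timescale as inhibition. Measure this with p-nitrophenyl phosphate, because FITC excludes ATP from its site. Simply confirming that the analog inhibits does not authenticate the optical change.

Judge the beryllium and magnesium fluoride responses against a true E2P reference. If the aluminum response misses either criterion, remove it from the fluorescence panel and obtain structural evidence before certifying that the batch reaches all three states.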